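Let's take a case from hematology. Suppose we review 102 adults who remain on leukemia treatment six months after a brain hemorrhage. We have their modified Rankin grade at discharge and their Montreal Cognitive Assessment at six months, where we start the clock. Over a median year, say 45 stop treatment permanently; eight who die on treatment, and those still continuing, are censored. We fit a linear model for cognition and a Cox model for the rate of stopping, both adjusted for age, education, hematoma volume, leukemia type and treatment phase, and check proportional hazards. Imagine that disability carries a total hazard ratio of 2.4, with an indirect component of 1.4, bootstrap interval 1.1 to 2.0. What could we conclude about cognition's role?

We would read this as partial mediation. Disability goes with 2.4 times the rate of stopping, which splits into 1.4 through cognition and about 1.7 by other routes. On the log scale, cognition carries roughly 38% of the association.

We might hesitate over censoring the eight deaths, since those patients can never go on to stop. That would matter if we were estimating the cumulative probability of stopping, which such censoring overstates. Our model, however, concerns the rate among patients still alive and on treatment, and removing people at death is the right way to estimate it. To erase the indirect component, deaths would have to select very strongly on both cognition and the tendency to stop, beyond our covariates. With eight among 102 patients, against 45 discontinuations, that is unlikely.

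Our reading stands. Provided the adjustment covers confounding, poorer cognition explains part of the faster discontinuation among disabled patients. Our best estimate is a little over a third, although the interval allows a considerably smaller or larger share.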